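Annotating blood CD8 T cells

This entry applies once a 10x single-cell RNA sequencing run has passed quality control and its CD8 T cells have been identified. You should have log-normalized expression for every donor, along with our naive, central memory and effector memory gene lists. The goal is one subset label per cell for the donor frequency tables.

Use Adjusted Neighborhood Scoring by default. The coarse bins in `score_genes` bias each list differently, which can merge related subsets under one label.

1. Sort genes by mean across all donors' CD8 cells, so controls are shared.
2. Exclude markers among the 50 highest genes, because they cannot be matched.
3. Give each marker the run of 100 non-signature genes closest to it in average expression, which removes the bias.
4. Average the marker-minus-control-mean differences per cell and list. The baselines now agree, so assign the highest scorer.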